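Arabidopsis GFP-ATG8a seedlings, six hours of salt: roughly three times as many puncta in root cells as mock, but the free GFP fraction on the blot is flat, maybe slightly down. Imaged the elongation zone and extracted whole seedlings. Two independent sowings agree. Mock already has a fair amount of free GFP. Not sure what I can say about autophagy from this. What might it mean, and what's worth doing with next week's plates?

You can say that salt increases ATG8a puncta in the elongation zone, but not yet that flux rises. My best bet is that a root response is being diluted by shoot tissue and hidden by stable, pre-existing free GFP. Alternatively, salt may slow autophagosome clearance.

Next week, run mock and salt with 1 µM concanamycin A or DMSO for the six hours. More vacuolar autophagic bodies with salt plus inhibitor than with inhibitor alone supports increased flux. Similar or fewer, despite more cytoplasmic puncta, suggests slowed clearance.

Blot roots separately at about 1, 3 and 6 hours without inhibitor, as it suppresses cleavage. Keep light, sucrose and handling matched to limit background. If available, include the reporter in atg5 or atg7 to check that the puncta aren't aggregates.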